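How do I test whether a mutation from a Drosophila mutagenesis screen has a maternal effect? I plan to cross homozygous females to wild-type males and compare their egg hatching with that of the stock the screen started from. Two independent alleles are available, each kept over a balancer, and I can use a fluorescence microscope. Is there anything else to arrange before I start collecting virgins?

Collect balancer heterozygote virgins too, because the starting stock can be a poor hatcher. With wild-type fathers at 25°C, one Zuker bw; st parent hatches about half its eggs, whereas partly outcrossed mutant/TM6 females hatch over four-fifths. That moves a mutant's apparent deficit by some 30 points, and hatch counts cannot tell you which figure is right. Your stock needs its own check.

Mate all the mothers to one wild-type stock. Over several collections, score 300 to 400 eggs per genotype after 48 hours at 25°C. Look at the two controls first. When both do well, simply compare mutant with parent.

When the parent does badly, move to timed embryos. You can fix at least 150 eggs per cross after 50 and 90 minutes at 25°C, stain in 0.1 μg/ml DAPI, and store overnight in 90% glycerol at 4°C. Assign cycle ≈ 1 + log2(nuclei) through cycle 8, and judge older embryos from their peripheral nuclei. If, as seems likely for bw; st, the parent's losses come no later than the first mitosis, they could reflect either arrest or missed fertilization, so add a sperm tail marker.

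Ordinal logistic regression is one option for comparing stages. Sort the three pairwise P values in ascending order, test them against 0.0167, 0.025 and 0.05, and stop when one fails.

Now the key step is to run that analysis twice, first on all eggs and then without those that have not completed cycle 1, in every genotype. In the bw; st stock, this brings the controls together while a later mutant delay stays visible. Show both versions and the fractions dropped. The exclusion also throws away mutant effects up through cycle 1, and it gives no figure for the mutation's share of hatching loss.

If the controls stay apart or the lag disappears, try outcrossing and retest. If they converge and both alleles trail them, treat a maternal effect as the favoured explanation and confirm it by transgenic rescue.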